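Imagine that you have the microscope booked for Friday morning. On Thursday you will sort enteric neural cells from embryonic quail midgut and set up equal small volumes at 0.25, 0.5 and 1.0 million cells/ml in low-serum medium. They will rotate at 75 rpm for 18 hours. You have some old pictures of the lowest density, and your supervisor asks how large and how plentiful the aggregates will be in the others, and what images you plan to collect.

Tell your supervisor to expect similar diameters in the first two cultures, and smaller, far more plentiful aggregates in the third. If you argue that more collisions build bigger aggregates, or that self-limiting growth keeps them all alike, you will guess too high on size and too low on number.

Why might that be? Neurons move inward, leaving a shell of crest cells that sticks poorly. A crowded suspension may start many clusters at once, which use up the free cells and then struggle to fuse. That explanation is untested, and the trend comes from one laboratory, so pilot your two extreme densities first.

Count the cells after they recover from sorting, and draw every dilution from one pool, because neuron-rich fractions make larger aggregates. Keep the speed identical and harvest at the same age, since growth continues well past 18 hours.

Now estimate numbers. The cells barely divide, so with equal packing you multiply three things: the density ratio, the ratio of fractions incorporated, and the dilute culture's mean cubed diameter over the dense culture's. Suppose incorporation is equal and diameter falls by a quarter. Four divided by 0.75 cubed gives between nine and ten times as many aggregates. Your pilot will supply the real fall.

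Pick the objective for the densest culture, trying 20× phase contrast first. Pick the field count for the sparsest, dividing a target of at least 50 aggregates by its pilot count per field. At two per field, you would need 25 fields.

For sizing, allow five minutes of settling, move the bottom 20 µl to a non-adhesive dish and swirl the aggregates to the centre. For totals, tile the entire sample, because that central crowd is unrepresentative. Decide beforehand what qualifies as an aggregate, and tally small or loose clusters separately, or you may conceal the shrinkage.

Finally, repeat with independent preparations. If size falls but number fails to outpace input, go looking for dead or unincorporated cells.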